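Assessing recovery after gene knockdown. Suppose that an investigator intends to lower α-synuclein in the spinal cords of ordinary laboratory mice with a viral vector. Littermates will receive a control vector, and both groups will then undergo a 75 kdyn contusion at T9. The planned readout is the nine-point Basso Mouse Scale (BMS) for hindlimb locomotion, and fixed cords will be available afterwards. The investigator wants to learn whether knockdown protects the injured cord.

Measure walking and axon survival separately. In constitutive B6;129 α-synuclein knockouts, this contusion leaves more axons just above the lesion centre but stepping about two points worse than in controls. With milder contusions, viral knockdown can modestly improve hindlimb function. Which way knockdown goes at 75 kdyn remains unsettled. If it resembles the knockout, BMS alone would hide preserved axons, and histology alone would hide impaired walking.

Begin with blind, drug-free scoring of both vector groups on days 7 and 14. If the knockdown group does no worse, continue with ordinary BMS.

If it lags, the first thing to try for unused capacity is SKF-81297, a dopamine D1/D5 agonist that briefly improves stepping in the B6;129 knockout. Score both groups, inject 1 mg/kg intraperitoneally, and rescore blind after 15 minutes. Note which mice step on their soles (BMS of at least 4), and compare movement time with and without drug to detect general stimulation. A gain shows capacity without demonstrating a dopamine shortage.

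Report tissue protection from the axon counts and recovery from the drug-free scores.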